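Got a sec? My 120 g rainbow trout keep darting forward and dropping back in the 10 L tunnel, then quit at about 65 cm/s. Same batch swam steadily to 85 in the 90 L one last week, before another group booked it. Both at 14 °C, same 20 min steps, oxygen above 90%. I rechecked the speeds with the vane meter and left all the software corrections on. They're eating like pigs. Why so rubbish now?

My bet is that the 10 L tunnel is too narrow and short for them. A 120 g trout is about 22 cm long, and tunnels that size are usually around 10 × 10 × 40 cm, so it blocks roughly 10% of the section. That meets the usual limit, but can speed up water around the body and restrict tail beats even when the tail clears the walls. Near their limit, trout also need length to burst forward and glide back. With that appetite, I wouldn't worry about their health.

I'd check these in order:

1. Film two or three fish from above. If tail sweep levels off while beats quicken and they surge and retreat, suspect width. If they reach the front grid with each burst and clip the rear one on the way back, suspect length. Move the rear grid back if it adjusts, but the real fix is a bigger section, ideally four body lengths long. Keep the fish's cross section (π × depth × width / 4) under 5% of the tunnel's as a precaution, and nearer 2% for accurate values.
2. If they dart at low speeds too, suspect disturbance or uneven flow, which a vane meter averages out. Cover the front half, screen off the room, purge bubbles and clean and reseat the honeycomb. Threads or dye will show any swirl.
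3. Check that the software has this tunnel's cross section and each fish's dimensions, since leftover 90 L settings would understate the speed by a few cm/s. Even set properly, the solid blocking correction treats the fish as a rigid object and can leave most of the loss from confinement uncorrected.

The clincher is to borrow the 90 L for an evening or weekend and reswim a few of the same fish after at least 48 hours' rest. If they return to about 85, run your Ucrit trials there, even if that means waiting.

If you're stuck with the 10 L, swim every treatment in it, match fish for girth and record the speed at which bursting starts, though confinement may shift that too. Report those Ucrit values as specific to that tunnel, and don't pool them with last week's or scale them up, because the strongest burst swimmers probably lose the most.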